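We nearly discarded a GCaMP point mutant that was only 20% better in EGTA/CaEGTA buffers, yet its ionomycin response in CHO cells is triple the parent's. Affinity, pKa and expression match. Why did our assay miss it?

My best bet is magnesium. Standard EGTA/CaEGTA buffers contain none, whereas cytosol has roughly 0.5 to 1 mM free. It binds calmodulin and can brighten calcium-free GCaMP severalfold without changing saturated fluorescence. If your mutation weakens that effect, your assay would miss the advantage. Temperature is next, if you screened at room temperature and imaged at 37 °C.

Retitrate both proteins at matched concentration in KCl/MOPS at pH 7.2, with and without 1 mM free magnesium, at both temperatures, recalculating free calcium each time. Check whether magnesium raises the parent's zero-calcium signal more, and rank by fold change with it present. Sample 50 to 200 nM closely, since cells start there rather than at zero.

Also compare background-subtracted resting and peak fluorescence in CHO cells, normalized to expression. A dimmer baseline alone could triple the fold change. If magnesium explains the gap, retest your other near misses with it. If buffers never reproduce the gap, try lysates to look for binding partners, and rescreen in cells.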